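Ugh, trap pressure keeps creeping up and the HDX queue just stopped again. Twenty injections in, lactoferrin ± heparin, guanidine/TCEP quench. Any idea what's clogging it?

My best bet is poorly digested lactoferrin precipitating on the trap frit, helped along by heparin. Lactoferrin is very positively charged at quench pH while heparin stays negative, so they can aggregate as the guanidine dilutes. Check the pressure log: steps after heparin samples implicate the complex, while a rise after every protein injection suggests incomplete digestion. If quench-only blanks also raise it, suspect particles in the quench or a shedding protease column.

To get running, take the trap out of line and confirm that the pressure drops. Backflush it to waste if the manufacturer allows, then wash with guanidine, water and high organic, in that order. Keep the protease and analytical columns disconnected. If pressure stays high, replace the trap or frit.

Before restarting, make fresh, filtered quench and chill a mock quenched sample to check for haze. Halve the protein load if signal permits, and use the least heparin that gives reproducible, localized protection. With full-length heparin, try about five proteins per chain, since saturating amounts may promote aggregation. That won't suit every protein, so check coverage and protection at 30 seconds, and adjust. Lactoferrin has many disulfides, so aim for roughly 2 M guanidine and 200 mM TCEP after mixing, at pH 2.5, with a two-minute hold on ice. A brief cold spin filtration helps if haze persists. Keep that timing identical across samples, and rerun both states if you change the quench.

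An inline filter after the protease column makes the next clog much cheaper to fix.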